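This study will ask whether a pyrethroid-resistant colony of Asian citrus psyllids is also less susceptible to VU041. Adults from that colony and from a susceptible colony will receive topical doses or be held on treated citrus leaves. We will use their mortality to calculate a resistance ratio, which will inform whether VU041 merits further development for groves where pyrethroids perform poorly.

**Vehicle.** Every dose and control will contain 0.01% Tween-80. In adults of this species it makes VU041 more than ten times as potent by droplet and more than a hundred times as potent on foliage. With solvent alone, both colonies could survive even high doses, leaving no usable ratio and a false impression that the compound is worthless. The benefit is established for this compound and insect, so no vehicle pilot is required.

**Topical exposure.** We will make 100 µL of Tween-80 up to 10 mL in absolute ethanol, then dilute it 1:100 in ethanol. VU041 will be dissolved in this at 1.5 mg/mL and taken through four serial threefold dilutions in the same vehicle. Chilled adults will receive 200 nL on the abdomen, giving 300, 100, 33, 11 or 3.7 ng. Each colony will supply three cohorts with ten insects per dose, scored at 24 hours.

**Residue exposure.** A DMSO stock will be diluted into aqueous 0.01% Tween-80, with DMSO fixed at 0.1% in all groups. Leaves will receive 10 ng/cm² and dry for 24 hours at 25 °C before insects are confined. Intoxicated and dead adults will be recorded separately at 24, 48 and 72 hours. We expect about two days to pass before half the susceptible insects are moribund or dead, so first-day survival will not be read as resistance.

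**Calculation.** Each colony will have its own vehicle controls, with mortality expected below 10%. Corrected mortality will be (T − C)/(1 − C), where T is the treated proportion dead and C is the control proportion dead. We will fit dose–response curves and divide the resistant colony's median lethal dose by the susceptible colony's, reporting confidence intervals and the vehicle.

**Decision.** We will recommend further development if the curves obtained with Tween-80 show good kill in both colonies and a well-constrained ratio near one.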